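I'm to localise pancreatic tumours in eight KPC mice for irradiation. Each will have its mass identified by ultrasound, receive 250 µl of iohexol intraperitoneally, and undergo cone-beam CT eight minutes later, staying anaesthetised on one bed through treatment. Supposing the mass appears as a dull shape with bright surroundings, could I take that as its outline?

Repositioning error is the obvious worry, but the mouse never leaves the bed.

What makes me pause is taking one early look at a poorly supplied tissue. Anything that fills slowly looks empty if inspected too soon. That happens in these very tumours with the intravenous liver agent Fenestra LC, which mainly shows vessels at one hour, yet makes the tumour patchily bright by 24 hours.

For that trap to operate, though, my picture would have to depend on contrast getting into the mass. Intraperitoneal iohexol spreads around the organs and marks their surfaces, which it does by eight minutes. Ultrasound tells me which outlined shape is the tumour. Waiting would only lose the picture, since this contrast fades within 30 to 60 minutes.

So yes, I could contour that shape. I'll scan at eight minutes as planned, with a fresh injection for each session.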